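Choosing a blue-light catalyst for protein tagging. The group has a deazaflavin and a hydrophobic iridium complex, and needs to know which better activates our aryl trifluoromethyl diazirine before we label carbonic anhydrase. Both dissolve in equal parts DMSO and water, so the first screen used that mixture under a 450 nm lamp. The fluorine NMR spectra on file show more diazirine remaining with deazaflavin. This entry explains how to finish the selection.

Repeat the deazaflavin measurement in buffer before ranking the two. Under light it oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so a solvent chosen to suit iridium understates its activity.

1. Add 10 µL of 10 mM diazirine, then 10 µL of 1 mM deazaflavin, both in DMSO, to 980 µL of phosphate-buffered saline (PBS), pH 7.4. This step matters most, because it leaves only 2% DMSO. That much is tolerated, although evidence is limited and no threshold is known.
2. Prepare the iridium sample at the same concentrations in 1:1 DMSO/water to keep it dissolved. Ideally, run each catalyst in the other medium too, since either solvent alone can skew the order. A water-soluble iridium analogue allows a direct comparison in PBS.
3. Seal and sparge with argon for 10 minutes. Oxygen quenches the catalyst triplet and forms damaging singlet oxygen.
4. Irradiate at 450 nm for 1, 2, 5 and 15 minutes, keeping a dark control. Early points separate catalysts that both eventually finish.
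5. Add 4-(trifluoromethyl)benzoic acid to 100 µM as an integration standard and record ¹⁹F spectra. It appears near −61.4 ppm, the diazirine near −64.2 ppm and the alcohol product near −76.6 ppm.
6. Calculate percentage conversion as 100 × (1 − R/R₀), where R is the diazirine-to-standard integral ratio and R₀ is the dark control's ratio. Give most weight to buffer, where the protein will be.
7. If conversion stalls, compare absorption spectra before and after irradiation and look for dimethyl sulfone near 3.1 ppm by ¹H NMR. Catalyst loss can resemble poor activation.
8. Label carbonic anhydrase in aerated buffer, because equal conversion need not mean equal labelling. Before any intracellular use, also check toxicity, which tends to favour deazaflavin, and 10 mM glutathione, which can roughly halve its conversion.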